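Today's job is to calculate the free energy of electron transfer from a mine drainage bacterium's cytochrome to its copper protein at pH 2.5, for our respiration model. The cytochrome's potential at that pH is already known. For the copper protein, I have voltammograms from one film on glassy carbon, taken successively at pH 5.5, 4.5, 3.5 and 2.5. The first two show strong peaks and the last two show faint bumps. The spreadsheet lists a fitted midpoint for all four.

The arithmetic is ΔG = −nF(E_acceptor − E_donor), so for one electron an error of 50 mV costs nearly 5 kJ/mol. That could reverse the sign of a small driving force. Everything rests on whether the last bump represents native protein, and I cannot assume it does. Even at its natural pH, a protein can be irreversibly inactivated on an electrode, apparently by changing shape there. This film had already faded at 3.5, so I am setting aside both low-pH midpoints.

First I will secure the pH 5.5 value. Next I will approach the acid end in small steps, making a new film each time and finishing back at 5.5. I will calculate final over initial peak area, with baselines subtracted, and compare it with a film swapped equally often at constant pH. Only clear waves with recovery like the control's go into the model. Films that stay faint get polished off.

Where recovery fails, I will check the dissolved protein's fold by circular dichroism and its copper site by visible absorption. I will also repeat the run behind a dialysis membrane, then with extra salt, to address escape and reversible charge effects. If the spectra are normal and the wave stays lost, the carbon is the suspect. Surface infrared can reveal whether protein remains, though a shifted band might only mean reorientation and needs the voltammetry beside it. Distortion is a likely explanation with limited evidence behind it.

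If the cytochrome tolerates this electrode at 2.5, I can preincubate the pair in equal amounts, trap them together and scan near 2 mV/s. Controls would be each protein alone, a non-partner and a redox-inactive variant. A mediated peak would support the reaction in our model, but its position is kinetic and cannot go into my equation.

For now, I will report that these data do not determine ΔG at pH 2.5. That number may require a redox titration in solution.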